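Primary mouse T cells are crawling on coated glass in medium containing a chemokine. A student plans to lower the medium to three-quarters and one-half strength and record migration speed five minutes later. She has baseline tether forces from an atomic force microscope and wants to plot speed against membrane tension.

Scaling baseline tension by the dilution factor could plot increases that never happened. Dilution drives water inward, but cells can compensate, as stimulated HL-60 cells appear to at half strength though not at quarter strength. Findings vary across labs, so test the T cells directly.

A tether pulls with F = 2π√(2BT), where T is apparent tension. At constant bending rigidity B, it follows that T₂/T₁ = (F₂/F₁)². Measure both forces in each cell, trying progressively stronger dilutions at fixed chemokine concentration, and adopt the first whose ratio reproducibly exceeds one.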